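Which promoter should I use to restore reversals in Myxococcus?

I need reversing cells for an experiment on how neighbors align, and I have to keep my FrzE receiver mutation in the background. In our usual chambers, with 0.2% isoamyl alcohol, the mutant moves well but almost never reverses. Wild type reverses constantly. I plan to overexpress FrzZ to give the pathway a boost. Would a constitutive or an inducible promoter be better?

You are combining a receiver mutation with 0.2% alcohol, which means a missing brake and a dose that normally saturates wild type. That combination can shut reversals down, apparently through excess signal. More FrzZ, which is an amplifier, would probably push in the wrong direction with either promoter.

First, try less alcohol. Run a series from zero to your current dose beside wild type and a kinase null, sampling closely around 0.075%. Expect your mutant to reverse more than wild type at the low end and less at the high end, although the crossover depends on conditions. Count only turns with a FrzS pole switch. A lower dose may be all your alignment experiment needs.

Then test the explanation by deleting frzZ. Excess signaling predicts that moderate reversals return at high dose, roughly matching a frzZ single mutant. Too little signaling predicts no rescue. To exclude alcohol toxicity, check whether hyperactive FrzCD also suppresses reversals in your mutant without alcohol. The molecular mechanism is unsettled, so make these checks before building an expression construct.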